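When is a cell that tests as mature still immature? In mouse brain slices, oligodendrocytes acquire the marker CC1 and a mature-looking electrical profile before they wrap any axons. Classifying them on those features alone overstates how many make myelin.

Cultured retina poses a similar problem across lineages. After an interrupted blood supply, more glia migrate out, some expressing the neuronal marker βIII-tubulin, and stained area can overstate axon regeneration. Neither test excludes all the other cells present.

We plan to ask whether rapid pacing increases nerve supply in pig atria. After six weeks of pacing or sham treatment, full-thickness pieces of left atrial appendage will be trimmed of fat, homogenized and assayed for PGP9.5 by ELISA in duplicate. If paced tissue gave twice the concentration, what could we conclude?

One antigen is defining a cell population in a mixed sample, so whatever else carries it will swell that population's total. Atrial myocytes could be the counterpart of the young oligodendrocytes and glia, making a muscle response resemble nerve growth.

In mouse ventricle, cardiomyocytes supply most PGP9.5 (UCHL1), even in health, which disqualifies homogenates as measures of innervation. For pig atrium this remains a suspicion, but the doubling alone would not establish extra nerves.

1. Report the ELISA as total tissue UCHL1.
2. Reserve matched sections, and co-stain PGP9.5 with cardiac troponin T to look for myocyte expression.
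3. Measure fiber area outside myocytes per myocardial area, and require support from tyrosine hydroxylase or vesicular acetylcholine transporter staining before claiming growth.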